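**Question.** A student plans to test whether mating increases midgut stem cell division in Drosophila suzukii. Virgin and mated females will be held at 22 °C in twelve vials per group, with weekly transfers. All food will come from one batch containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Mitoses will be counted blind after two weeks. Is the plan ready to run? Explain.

**Model answer.** The food is matched only at the start of each week, after which the groups modify it differently. Whenever a treatment reshapes the habitat, controls may face a stress that treated animals escape.

Here the virgins lack larvae. In D. melanogaster, that is probably why their vials can become slimy despite preservatives. Microbial stress raises gut renewal, narrowing the gap with mated females. If suzukii behaves similarly, which needs checking, the student could wrongly conclude that it doesn't respond to mating.

The plan therefore needs a pilot, with virgins kept exactly as proposed and their food inspected daily for sticky film. If film forms, both groups should receive about 3 g/L Nipagin, with matched solvent, and fresh vials every day or two. The student should confirm that this starting dose keeps surfaces clean without harming survival or laying. Surfaces should be recorded at every transfer, and a null result trusted only if virgins have clean food and low counts.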